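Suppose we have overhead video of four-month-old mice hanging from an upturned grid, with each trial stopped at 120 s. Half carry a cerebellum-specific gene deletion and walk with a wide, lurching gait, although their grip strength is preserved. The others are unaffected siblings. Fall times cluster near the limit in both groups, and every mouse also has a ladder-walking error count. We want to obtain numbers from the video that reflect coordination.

A mouse can give up hindlimb support and stay aloft only if it can manage on its forelimbs. The scoring follows from this.

1. Capable animals can probably afford such moments, whereas ataxic animals stay attached. Let R count hindpaw releases with the forepaws holding, scored blind. Higher R provisionally means better function, and controls may exceed mutants by an order of magnitude.
2. Let E count missed grasps and grip losses causing falls. An error total of E + R would penalise ability, so keep them apart. Forelimb releases get their own count, with no predicted direction.
3. Clinging animals pause, so pause number N and summed duration D rise with impairment. Since D/N can be below 3 s, try a 1 s minimum, fixed on coded pilot footage.
4. Either behaviour permits a long hang time T, so equal latencies cannot establish normality. Report T and the number reaching 120 s. When T varies, compare R/T, N/T and D/T.

The argument assumes adequate strength, has little direct testing, and does not exclude fatigue or low exploration. Compute Spearman correlations with ladder errors within each genotype. If R rises with errors or early falls, reconsider its sign.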